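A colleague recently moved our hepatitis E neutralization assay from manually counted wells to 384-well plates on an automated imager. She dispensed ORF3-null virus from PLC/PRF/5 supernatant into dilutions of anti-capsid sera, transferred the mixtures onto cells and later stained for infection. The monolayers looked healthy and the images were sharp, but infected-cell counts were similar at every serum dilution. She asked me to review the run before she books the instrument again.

Most people would first adjust the image thresholds, but software cannot fix antibodies failing to reach their target. PLC/PRF/5 cells release plenty of membrane-covered virus even when ORF3 is missing. She should strip this stock like wild type, using 1% sodium deoxycholate at 37°C for 2 hours, then collect it by 50 kDa ultrafiltration and retitrate. Once a processed blank proves harmless to the cells, she should image control sera with stripped and mock-treated virus, since her strain may differ. A positive-serum curve that emerges only with stripping points to shielding.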